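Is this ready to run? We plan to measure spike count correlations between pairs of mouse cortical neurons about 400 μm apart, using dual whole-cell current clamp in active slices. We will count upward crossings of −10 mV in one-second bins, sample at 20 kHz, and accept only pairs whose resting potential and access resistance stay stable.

Rundown in both cells is the usual concern, but your stability criteria address it. The design also resembles one that causes trouble, with two nearby threshold detectors exposed to the same electrical surroundings. On extracellular arrays, shared background can create simultaneous false spikes despite median subtraction, which is why one whitens across channels first, using a covariance with spikes excluded.

That requires background large enough to reach threshold. Extracellular fluctuations in a slice are typically well under a millivolt, whereas your detection level lies tens of millivolts above the subthreshold membrane potential. Common synaptic input may make both cells fire, but those are real spikes, and are what you want to measure. Go ahead, and correlate the counts as planned.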